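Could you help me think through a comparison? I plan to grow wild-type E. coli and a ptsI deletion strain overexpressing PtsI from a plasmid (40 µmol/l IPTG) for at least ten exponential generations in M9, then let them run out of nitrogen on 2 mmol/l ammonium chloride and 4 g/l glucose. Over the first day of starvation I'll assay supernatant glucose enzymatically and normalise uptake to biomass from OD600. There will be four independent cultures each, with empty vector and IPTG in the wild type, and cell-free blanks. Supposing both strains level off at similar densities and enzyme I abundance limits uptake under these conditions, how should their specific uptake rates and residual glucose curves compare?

Your assay sees glucose remaining in the medium, so disappearance reports uptake whether the carbon is respired, stored or excreted. Roughly, 2 mmol/l ammonium supports 0.2–0.25 g/l dry biomass and costs 0.5 g/l glucose, leaving about 3.5 g/l at arrest. An illustrative starved rate of 0.5 mmol/g/h would remove another 0.5 g/l in a day, which is measurable, and your blanks cover evaporation.

Glycogen storage could shift OD600 per unit biomass, but with similar plateaus this is unlikely to mimic a substantial rate difference. Excreted pyruvate could scavenge peroxide in an oxidase assay and imitate uptake, but the dilution needed at these glucose levels should make that minor. If extra PtsI did nothing, the curves would fall in parallel after arrest.

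Given your premise, expect higher specific uptake and a steeper glucose decline in the overexpressing strain. Nitrogen starvation raises 2-oxoglutarate, which inhibits enzyme I, and extra enzyme leaves more residual activity. The curves should start close together and diverge, with the wild type retaining more glucose. Both rates will probably stay below those during growth, and the ratio need not match the fold overexpression. Fit slopes after OD levels off and while glucose remains.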